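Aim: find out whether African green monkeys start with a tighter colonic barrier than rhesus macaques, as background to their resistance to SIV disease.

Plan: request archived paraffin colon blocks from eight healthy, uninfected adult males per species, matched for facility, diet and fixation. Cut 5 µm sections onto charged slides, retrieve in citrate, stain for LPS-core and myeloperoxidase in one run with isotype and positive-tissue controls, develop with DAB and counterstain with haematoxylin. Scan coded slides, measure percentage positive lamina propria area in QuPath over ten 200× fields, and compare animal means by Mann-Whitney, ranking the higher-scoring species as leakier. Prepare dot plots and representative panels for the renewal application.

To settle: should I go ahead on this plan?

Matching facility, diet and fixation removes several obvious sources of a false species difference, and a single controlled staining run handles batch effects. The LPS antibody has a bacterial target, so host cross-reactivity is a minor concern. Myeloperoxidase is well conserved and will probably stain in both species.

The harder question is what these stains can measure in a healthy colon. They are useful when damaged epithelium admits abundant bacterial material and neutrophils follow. In that setting, however, damage is judged against healthy animals of the same species. Does a higher resting level in a different species mean the same thing? A section shows how much LPS is present, which depends on retention and removal as well as entry. A species whose phagocytes hold it in the mucosa could stain heavily while letting very little reach the rest of the body. Myeloperoxidase would not resolve this, since that species might also keep more positive cells there in health.

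You already know that these monkeys respond differently to SIV, so equal handling of microbial material is an unsafe assumption. Your rule risks labelling effective containment as leakage, and could even reverse the true ranking.

I would not rank the species by these two stains. Add claudin-3 on adjacent sections and compare the fraction of epithelial length with breaks, then look for escape from the gut by staining LPS in axillary nodes from the same eight animals per species. Base the renewal's barrier claim on those results, with colonic LPS and myeloperoxidase shown as each species' baseline.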